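A strain built for one purpose may have other properties, which its users mistake for results. Borrelia carrying a particular kanamycin resistance cassette also tolerates the customary dose of gentamicin, perhaps because the enzyme acts on both drugs. Growth on gentamicin therefore need not mean that a second resistance gene has been introduced.

In Vibrio fischeri, a polysaccharide gene is often deleted so that cultures pipette easily. In that background, a regulator seems to repress a promoter that it hardly affects in intact cells. Nobody knows why. These cases share no known mechanism, only a background assumed to be neutral.

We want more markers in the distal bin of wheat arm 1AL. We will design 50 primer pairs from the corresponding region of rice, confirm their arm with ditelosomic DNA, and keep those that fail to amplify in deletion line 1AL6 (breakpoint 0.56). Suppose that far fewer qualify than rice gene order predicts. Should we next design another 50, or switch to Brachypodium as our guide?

Both options keep the same single stock as judge. If that stock supplies the signal used for rejection, each new round will suffer the same loss. As growth need not prove transformation, a band need not prove a proximal position. We could throw away good distal markers and then blame poor conservation of gene order.

Retest the rejected primers first. Line 1AL6 still contains some sequences from the 0.61–1.00 bin, possibly moved to another chromosome. Score everything on 1AL3 (0.61) and 1AL1 (0.17), alongside several widely spaced distal markers, and check that whatever 1AL3 lacks, 1AL1 lacks too. Accept markers absent from both as distal, whatever 1AL6 shows. Design new primers only if that count still falls short.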